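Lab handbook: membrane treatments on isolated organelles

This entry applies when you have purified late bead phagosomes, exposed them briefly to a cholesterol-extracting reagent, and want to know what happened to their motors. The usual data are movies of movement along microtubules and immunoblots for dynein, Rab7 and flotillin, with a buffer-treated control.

1. Load equal phagosome numbers, using OD600 and a bead standard curve, because beads survive extraction.
2. Report each protein separately, within the linear range. About half the Rab7 and flotillin can leave while dynein remains, so dividing by either falsely doubles dynein.
3. Trace dynein staining around each rim, because transport can fail with every motor present. A steady mean with a smaller standard deviation suggests dispersed clusters.
4. Confirm retention across a dose series in your own preparation, because results vary among labs.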